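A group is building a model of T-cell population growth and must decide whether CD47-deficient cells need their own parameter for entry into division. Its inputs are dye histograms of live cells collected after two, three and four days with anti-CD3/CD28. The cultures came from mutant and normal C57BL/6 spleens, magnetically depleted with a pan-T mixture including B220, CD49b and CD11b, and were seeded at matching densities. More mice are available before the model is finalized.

The customary approach fits each whole histogram as one population, which assigns any change in cell composition to T-cell behavior. Tracing where the events originate shows what to fit instead.

The magnet removes NK cells only if they display B220, CD49b or CD11b. Immature ones can display none, and mutant spleens are richer in them. Matching densities can thus conceal unequal T-cell inputs. During culture these NK cells also dilute the dye, probably driven by IL-2 from their neighbors, with mutant NK cells dividing more.

Among n harvested cells, let a fraction f be contaminants. If fractions T of the T cells and C of the contaminants have divided, the divided events number n(1 − f)T + nfC. The observed fraction is therefore U = (1 − f)T + fC. The model needs T, which U alone cannot supply, so collect new data as follows.

1. Sample every unlabeled isolate from both genotypes, keeping unfractionated spleen as the NK gating reference.
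2. After Fc blocking, stain for viability, CD3, CD4, CD8 and NK1.1, plus CD122 or NKp46 if possible. CD49b cannot reveal cells that escaped by lacking it.
3. With live singlets as the denominator, tabulate CD3+ cells, both T-cell subsets, CD3−CD4−CD8− cells and their NK1.1+ portion. Investigate any large unexplained remainder.
4. Set the seeding count to the required T cells divided by the CD3+ fraction.
5. Where NK content differs, consider sorting CD4+ and CD8+ cells or adding anti-NK1.1 depletion, identically for both groups, and verify purity. The antibody also takes out NKT cells and misses NK1.1-negative precursors.
6. Restain at every time point and fit only the NK1.1-negative CD4+ and CD8+ histograms, as stimulated cells lose surface CD3. This is what gives the model T.

Evidence on the size of this distortion is lacking, so compare U with T each day. Give the mutant its own parameter only if the difference also holds after further purification, since excluded events still shared the well.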